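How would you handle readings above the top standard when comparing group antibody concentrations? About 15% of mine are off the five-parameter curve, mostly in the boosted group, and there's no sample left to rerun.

I'd keep them as right-censored values, meaning "at least this high," and compare groups by censored (Tobit) regression on log concentration. Dropping them or substituting the top standard would underestimate the boosted group, and extrapolating near a five-parameter curve's plateau is unreliable.

Set each sample's limit to the highest standard with acceptable recovery (typically 80 to 120%) on its plate, multiplied by its dilution factor. In R, use survreg from the survival package with a Gaussian distribution on the logged values, coding measured readings as 1 and censored readings as 0. Back-transform the group coefficient to get a geometric mean ratio and confidence interval.

Depending on the data, there are good alternatives:

- If lognormality looks doubtful and all samples share one limit, use a Mann-Whitney test with the high readings tied at the top. With differing limits, use a Gehan test.
- If more than about half the boosted group is censored, its mean depends heavily on the model, so lead with the proportion above a common limit and Fisher's exact test.
- If subjects were sampled repeatedly, use a censored mixed model, for example in brms.

Check first whether you already ran any of these samples at a higher dilution. Report the number censored per group, and plot them as open symbols at the limit.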